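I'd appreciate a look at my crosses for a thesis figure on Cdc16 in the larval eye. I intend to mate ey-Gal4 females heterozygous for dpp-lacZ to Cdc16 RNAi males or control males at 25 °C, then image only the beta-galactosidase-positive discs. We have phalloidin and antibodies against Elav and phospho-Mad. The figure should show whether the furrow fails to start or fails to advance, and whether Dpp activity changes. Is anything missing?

Keep the larvae that don't inherit lacZ, and make them the basis of the figure. This knockdown produces a furrow that advances badly, whereas the same knockdown with dpp-lacZ produces none. Controls carrying the reporter still form a furrow, so imaging only carriers would lead you to blame an initiation block on Cdc16 depletion alone.

Your cross already supplies the right siblings. Raise them together at 25 °C, and confirm that the noncarriers have a defect with room to worsen. Identify carriers by genotyping or beta-galactosidase staining. Then use phalloidin to score furrow presence, and measure Elav-positive area as a fraction of the eye field. A furrow with photoreceptors at the posterior midline means initiation took place. A consistent difference between sibling classes shows modification, though it won't distinguish the reporter's DNA from its insertion site or accompanying background.

Don't take a normal lacZ signal as reassurance. Its total intensity and area are not detectably altered by the knockdown, even when the morphology misleads.

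For the Dpp panel, stain the reporter-free knockdown and control discs for phospho-Mad.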